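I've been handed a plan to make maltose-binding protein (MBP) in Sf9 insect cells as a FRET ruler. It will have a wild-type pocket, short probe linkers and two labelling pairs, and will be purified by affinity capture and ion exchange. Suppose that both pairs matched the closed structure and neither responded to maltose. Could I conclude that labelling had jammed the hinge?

I'd be interpreting a failed addition without knowing what the sample already contained. A response that the source has saturated leaves no room for more. I remember a truncated DNA-unwinding enzyme that works without added ATP, probably because nucleotide accompanies it through purification.

An insect-cell sugar could be doing the same here. I might then discard two good labelling pairs from a protein that had closed perfectly normally.

So I couldn't draw that conclusion. From mammalian HEK293T cells, wild-type MBP can arrive closed, apparently with an endogenous ligand that resists washing and ion exchange, for all that maltose binds only in the micromolar range. In Sf9 cells this is just a suspicion. To test it, I'd keep the labels, weaken the pocket with W340A, and titrate to 10 mM maltose, allowing for the mutant's 280 µM Kd. If carryover is responsible, the mutant should start open and shift saturably to closed, clearing the labels of blame.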